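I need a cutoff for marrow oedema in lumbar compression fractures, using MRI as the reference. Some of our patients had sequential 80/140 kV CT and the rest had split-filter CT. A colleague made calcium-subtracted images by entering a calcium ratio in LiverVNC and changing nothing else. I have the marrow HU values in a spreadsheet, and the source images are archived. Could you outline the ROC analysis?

Regenerate the marrow values before fitting a cutoff. LiverVNC's default size correction is built for iodine and moves calcium's ratio too far. In sequential abdominal scans, roughly a fifth of the mineral goes unremoved, so dense or compacted bone can mimic oedema. Split-filter values may run to either extreme of the scale.

1. Image a calcium series at head and patient sizes under each protocol, and take each ratio from the gradient of low-energy versus high-energy HU. Larger size may raise the sequential ratio while lowering the split-filter one, so measure both.
2. Reprocess with the iodine beam-hardening correction disabled, the ratio matched to size and protocol, and basis materials suited to the background.
3. Verify in the phantom that subtracted values stay level with a calcium-free insert across concentrations. Support for this approach is limited to phantoms on one scanner, so also inspect MRI-normal vertebrae for dependence on bone density.
4. Build a separate ROC curve for each protocol, choose the cutoff maximising sensitivity + specificity − 1, and bootstrap by patient for confidence intervals.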